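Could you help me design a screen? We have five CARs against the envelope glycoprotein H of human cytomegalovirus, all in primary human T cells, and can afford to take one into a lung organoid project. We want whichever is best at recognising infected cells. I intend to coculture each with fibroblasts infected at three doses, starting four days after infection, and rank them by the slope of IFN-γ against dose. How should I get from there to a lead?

Choose the lead on specific lysis of infected fibroblasts, backed by surface staining, and test all five CARs against free virus before interpreting their slopes.

Your wells will hold glycoprotein H on particles as well as cells. Mouse T cells with the M11 CAR, which binds murine cytomegalovirus glycoprotein B, make cytokines in response to virions alone in vitro, increasingly so with dose. If any of your human constructs behaves similarly, its slope could partly reflect sensitivity to particles. Uninfected fibroblasts and an irrelevant CAR would not warn you, as they stay negative in either case.

1. For each candidate, plate 50,000 T cells without targets. Add medium or purified virions at a multiplicity of infection of 0.5–8 and read cytokines at 24 hours. Include irrelevant-CAR and non-transduced cells, plus 1 μg/mL anti-CD3 and anti-CD28 as a positive control. A virion response absent from the control cells shows that cell-free antigen activates that candidate.
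2. Expose each candidate to cell-free medium from infected and uninfected fibroblasts, collected over the same window as your coculture. This checks whether the cultures release enough, though it cannot exclude activation by virions concentrated near cells.
3. Confirm surface glycoprotein H on infected fibroblasts at day four.
4. Test each CAR on virus-free cells displaying the antigen, to establish that it responds to the cell-bound form.
5. Compare specific lysis of infected fibroblasts at matched numbers of CAR-positive cells. Release of virus-encoded luciferase after six hours is one option. It can miss an active CAR, so try another killing readout before discarding a negative candidate.

Do not reward or reject a construct merely for responding to virions. A CAR can recognise both particles and cells, and these assays do not say whether a particle response helps or harms in vivo. Record such a construct's IFN-γ as a response to infected cells, free virus or both, and advance the candidate with the most convincing specific lysis of antigen-positive infected fibroblasts.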